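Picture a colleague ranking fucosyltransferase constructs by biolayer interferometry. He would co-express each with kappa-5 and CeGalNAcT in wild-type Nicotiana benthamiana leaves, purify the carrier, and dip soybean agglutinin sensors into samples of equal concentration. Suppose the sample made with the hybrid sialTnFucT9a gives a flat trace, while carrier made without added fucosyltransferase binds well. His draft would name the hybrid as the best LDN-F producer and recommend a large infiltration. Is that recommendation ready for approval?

The recommendation should wait, because the traces cannot rank LDN-F yield. Soybean agglutinin needs exposed GalNAc on a sensor just as it does on a plate. A branch whose GalNAc is masked by fucose and a branch with no GalNAc both fail to bind, however precise the instrument.

In this expression system, the hybrid produces limited LDN-F together with substantial fucosylated terminal GlcNAc, for reasons that remain unresolved. It is a valid positive control for suppressing binding, but treating its flat trace as full conversion overstates the product.

He should revise the work as follows.

1. Make Schistosoma mansoni FucTD and FucTE the lead candidates. Each gives LDN-F on most of this carrier's glycans, typically as a single motif, without detectable side product. Set every Agrobacterium culture to a final optical density between 0.1 and 0.5, and recover apoplast fluid five to six days later. Retain the control lacking added fucosyltransferase throughout.

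2. Use lectin binding only to shortlist samples. The sensors can serve, as can plates coated at 10 µg/mL protein and probed with 5 µg/mL lectin. Follow with a blot using anti-LDN-F antibody 290-2E6, remembering that a mixture also gives a band.

3. Release the glycans from each purified candidate and attach an anthranilic acid label. Collect negative-ion MALDI-TOF spectra, digest with both β-N-acetylglucosaminidase and β-N-acetylhexosaminidase, and collect them again. The digestion helps separate some assignments that mass alone leaves open.

4. Compare LDN-F with the resistant fucosylated GlcNAc product, which weighs 203 Da less. On glycans with core xylose and fucose, they lie at m/z 1860 and 1657, respectively. This comparison should determine the ranking.

Where both are missing, he should check carrier loading and transferase activity. Where the lighter product is substantial, the draft must describe a mixture. Approve the large infiltration for a construct showing dominant LDN-F and no lighter peak, and use lectin and blot for routine monitoring afterwards.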